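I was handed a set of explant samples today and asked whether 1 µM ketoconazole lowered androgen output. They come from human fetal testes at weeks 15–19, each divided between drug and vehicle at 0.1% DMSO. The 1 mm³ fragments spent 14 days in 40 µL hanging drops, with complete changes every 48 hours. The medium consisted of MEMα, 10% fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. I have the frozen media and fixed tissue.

This comparison can mislead when hCG is present in every arm, because stimulation may compensate for a partial block of steroid synthesis. Findings on that differ among labs, so anyone using hCG should test the drug both with and without it. This recipe, however, contains neither hCG nor LH. There is no added stimulus to hide an effect, and I can go ahead with the ordinary paired comparison.

First, I will combine the seven collections from each fragment. That gives me enough volume, although it removes any view of short-lived changes. Tissue of this age makes enough testosterone by itself for inhibition to be measurable in a two-week pool.

Next, I will submit the pools for testosterone and androstenedione by LC-MS/MS. For every treated fragment, I will work out 100 × (1 − its value/the average vehicle value for its fetus). All the samples belong to one age group, so I will run a paired test for each steroid, with each fetus supplying one pair of means.

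Then I will take the answer at face value. A testosterone fall of a third or a little more would be normal at these ages. If there is hardly any fall, I will propose a dose pilot with cord histology, cleaved PARP and BrdU, remembering that 10 µM can damage cords.

Once suppression is established, I will use the remaining medium for INSL3, AMH and inhibin B, because staining the blocks could miss a functional change. These hormones may well hold steady in older tissue. That would not prove androgen independence, given how much testosterone remains. If they do move, I will request a 1 µM flutamide arm in the next culture to see whether receptor blockade does the same.

The existing cultures suit the question, so I will book the instrument.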